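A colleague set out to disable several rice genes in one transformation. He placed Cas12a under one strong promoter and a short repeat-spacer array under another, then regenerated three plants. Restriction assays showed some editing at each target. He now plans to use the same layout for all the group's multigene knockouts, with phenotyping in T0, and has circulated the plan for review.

Results like these arise whenever some alleles in some cells are cut, so monoallelic and chimeric plants also look positive. Three plants can reveal only gross failure. Cas12a does process its own arrays, yet in stable rice a compact array often leaves most lines with an intact allele somewhere, even with a dedicated promoter and terminal ribozymes.

My main request is to rebuild the guides. Give every crRNA an upstream hammerhead and a downstream HDV ribozyme, join these units by Golden Gate assembly, and express them from their own strong Pol II promoter, such as maize ubiquitin. Both features matter. Moving the units onto the nuclease transcript sacrifices complete knockouts, and a single U6 promoter is a poor substitute.

Experience differs among laboratories, so check before adopting either layout. Raise at least 30 independent lines per design with the same spacers. Call each site wild type, monoallelic, biallelic or chimeric, confirm by amplicon sequencing, and choose the design with the largest fraction biallelic at every target.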